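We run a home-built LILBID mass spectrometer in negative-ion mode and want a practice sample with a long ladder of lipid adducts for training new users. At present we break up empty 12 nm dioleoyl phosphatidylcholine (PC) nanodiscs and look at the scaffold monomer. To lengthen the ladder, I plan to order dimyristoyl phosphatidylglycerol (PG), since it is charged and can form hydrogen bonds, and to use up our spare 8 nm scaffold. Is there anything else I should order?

Choosing by headgroup would probably shorten your ladder. Charge and hydrogen bonding give no retention advantage here, perhaps because the scaffold mainly touches lipid tails. With dioleoyl chains, PC, PG and phosphatidylserine stay attached in nearly equal numbers. Expect dimyristoyl PG to leave only about half as many, and the smaller scaffold to cost a few more. PC stays high with either chain type, so keep your present discs. Absolute counts may vary between instruments, so compare any replacement with your current sample at one fixed laser energy before switching.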